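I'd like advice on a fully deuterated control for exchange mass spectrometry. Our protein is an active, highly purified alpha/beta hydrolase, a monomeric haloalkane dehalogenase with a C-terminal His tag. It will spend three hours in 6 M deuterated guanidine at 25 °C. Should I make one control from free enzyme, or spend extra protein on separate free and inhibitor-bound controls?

Leaving an active enzyme for hours always raises the question of what it might consume meanwhile. RNA on a nasal swab, for instance, can be degraded in transit by enzymes collected with it. Prolyl oligopeptidase, which shares your enzyme's fold, can even cleave itself in 6 M guanidine and lose peptides containing its target residues. That warrants two controls, one inhibited for protection and one free in case the inhibitor hides the catalytic peptide.

For that to happen, though, the enzyme must cut peptide bonds. Yours breaks carbon–halogen bonds, so its own backbone is no substrate.

Make the single control from free enzyme. Keep your planned incubation, use the same deuterium fraction as in labelling, and quench and digest it just as you do the experimental samples.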